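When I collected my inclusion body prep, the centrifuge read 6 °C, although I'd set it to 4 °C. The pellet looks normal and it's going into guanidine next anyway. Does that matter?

No, that doesn't matter. Inclusion bodies are very stable at 6 °C, and centrifuges often read a couple of degrees above the set point after a run. Carry on with the guanidine as planned.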